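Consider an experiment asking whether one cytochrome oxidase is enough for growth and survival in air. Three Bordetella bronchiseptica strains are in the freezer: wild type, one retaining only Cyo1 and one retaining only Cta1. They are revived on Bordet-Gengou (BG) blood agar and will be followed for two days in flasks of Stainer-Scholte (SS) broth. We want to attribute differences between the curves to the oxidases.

The customary procedure moves BG colonies directly into broth, which confounds the ability to grow there with the ability to get started. A curve rises only if cells cope with the change from undefined to defined nutrients, cope with the change from solid to liquid, and then keep dividing. A flat curve cannot identify which requirement failed, yet only the last addresses our question.

It follows that we should impose the two changes separately. Moving from BG to SS agar changes the nutrition, and moving on to SS broth changes the format. By this route, the Cta1-only strain grows much like wild type, although it fails when transferred directly. History must also match across strains, which gives this procedure.

1. Prepare SS plates with about 1.5% agar and the broth's supplement.
2. Revive the stocks on BG at 37°C, allowing 72 hours for the Cta1-only strain and 48 for wild type. Check hemolysis.
3. Restreak every strain once on SS agar at 37°C. This is the decisive step. Examine daily, provisionally allowing two to three days.
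4. Grow at least three starters per strain, each from one SS colony, shaking at 37°C.
5. Dilute to an OD600 of 0.1, roughly 3.5 × 10^8 CFU/mL.
6. Record OD600 and viable counts, using SS agar or allowing 72 hours on BG. Expect stationary phase at around 12 to 18 hours.

Counts are needed because dead cells still scatter light. Beyond about 30 hours, turbidity barely moves while viability drops, more slowly than wild type with Cta1 alone and faster with Cyo1 alone.

This reasoning does not establish a mechanism, and the transfer effect rests on qualitative evidence from one background. To verify it, inoculate equal densities from both agars beside wild type. Growth solely from SS agar indicates history, while failure from both suggests a defect in that broth. Sequence the recovered culture against its parent before invoking a suppressor.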